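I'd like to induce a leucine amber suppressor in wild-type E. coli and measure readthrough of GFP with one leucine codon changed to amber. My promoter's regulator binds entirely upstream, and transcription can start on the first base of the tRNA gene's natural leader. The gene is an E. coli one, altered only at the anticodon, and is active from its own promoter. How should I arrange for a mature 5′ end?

The common fear that suppression will put the wrong residue into GFP doesn't apply, because leucine will replace leucine.

Moving a tRNA to a regulated promoter does raise the question of what gets added to it. An operator transcribed onto the 5′ end can abolish suppression, in which case a hammerhead ribozyme cutting immediately before the tRNA can rescue it. That trouble requires foreign sequence in the precursor. Your regulator's site is never transcribed, so starting at the natural first base gives the same precursor that the cell already matures successfully.

Let RNase P do its normal work. Clone the gene with its natural leader and trailer, align the leader's first base with the transcription start, and follow it with a terminator. Then measure fluorescence per optical density with and without inducer.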